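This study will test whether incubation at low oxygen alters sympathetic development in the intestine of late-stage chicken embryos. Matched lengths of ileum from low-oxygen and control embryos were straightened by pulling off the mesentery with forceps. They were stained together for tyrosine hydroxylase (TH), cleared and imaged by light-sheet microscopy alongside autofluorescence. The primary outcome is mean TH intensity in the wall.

Pulling off the mesentery can strip away outer muscle with its myenteric plexus and leave bright nerve stumps elsewhere. Stripped gut may look normal, so a routine autofluorescence outline could turn handling differences into an apparent oxygen effect.

A blinded analyst will first build 3D surfaces from both channels and examine the full circumference for exposed submucosa, checking uncertain areas in slices. Only wall with complete myenteric and submucosal plexuses will qualify, and specimens with none will be excluded. Faint but structurally intact wall will remain eligible.

With TH visible, incoming bundles will be removed according to their course, without a brightness cutoff. Mucosa and lumen will also be removed. After a final 3D review, the outcome will be calculated as summed original TH intensity in the mask divided by its volume.

These precautions derive from newborn mouse anatomy, and their effect is unmeasured. We will therefore report excluded fractions by group and repeat the comparison with untrimmed and slightly altered masks. Any conclusion about fiber density will additionally require fiber length.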